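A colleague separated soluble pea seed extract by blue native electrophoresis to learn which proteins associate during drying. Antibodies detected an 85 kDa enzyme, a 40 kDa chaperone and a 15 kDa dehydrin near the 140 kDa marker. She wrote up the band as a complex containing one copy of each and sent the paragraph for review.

The sum does not establish this assignment. Dehydrins are disordered, so this one might push its complex well above 140 kDa and also reach the band as self-oligomers. Please run dilutions of each purified protein, plus reconstituted complexes of confirmed composition, beside the extract. Blot entire lanes for all three. If the trio runs higher while enzyme–chaperone and a dehydrin oligomer match, report probable co-migration. Detergent and lipid matching would matter too if these were membrane proteins. Experience varies between laboratories, so test this on your gels before rewriting.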